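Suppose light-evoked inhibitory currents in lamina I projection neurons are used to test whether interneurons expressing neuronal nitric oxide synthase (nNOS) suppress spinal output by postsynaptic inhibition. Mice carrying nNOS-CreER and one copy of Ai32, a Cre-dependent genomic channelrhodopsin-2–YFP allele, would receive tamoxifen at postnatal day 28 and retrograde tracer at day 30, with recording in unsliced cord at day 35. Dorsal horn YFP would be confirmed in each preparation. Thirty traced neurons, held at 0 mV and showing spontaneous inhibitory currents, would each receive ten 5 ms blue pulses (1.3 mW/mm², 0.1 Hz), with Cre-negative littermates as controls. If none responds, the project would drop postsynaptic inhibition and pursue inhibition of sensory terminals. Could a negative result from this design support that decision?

Let's see what else could make all thirty cells silent. Holding at 0 mV should give a good chloride driving force, and the spontaneous currents show that inhibition is detectable. Sampling seems reasonable too, since if even a tenth of projection neurons received this input, the chance of missing it in thirty would be about 4%. Unsliced cord preserves the connections, and ten seconds between pulses should limit depression.

All of that assumes the light makes the interneurons release transmitter, though. The Cre-negative littermates only test for light artefacts, and YFP shows that recombination and some expression occurred. Neither tells us that any cell fires.

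So is firing safe to assume? There is one genomic copy of channelrhodopsin, which generally gives much less protein than a viral vector. It has at most seven days to accumulate, less the time tamoxifen takes to trigger recombination. Each channel passes very little current, so membrane density matters, and visible fluorescence across the dorsal horn could coexist with subthreshold currents in every cell.

Could the light compensate? About 1 mW/mm² only half activates this opsin, and 5 ms is short at that intensity. Scattering will reduce it further before it reaches somata in laminae II and III. Superficial axons get more light, but also need enough channels to fire. Failed stimulation is thus a real possibility, and it would affect all thirty recordings together.

That means a negative result would not justify dropping postsynaptic inhibition. I would allow about four weeks after tamoxifen, moving the tracer injection accordingly, and first make cell-attached recordings from YFP-positive interneurons in the same unsliced preparation. Only once the chosen pulses reliably make them spike would I start on the thirty projection neurons.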